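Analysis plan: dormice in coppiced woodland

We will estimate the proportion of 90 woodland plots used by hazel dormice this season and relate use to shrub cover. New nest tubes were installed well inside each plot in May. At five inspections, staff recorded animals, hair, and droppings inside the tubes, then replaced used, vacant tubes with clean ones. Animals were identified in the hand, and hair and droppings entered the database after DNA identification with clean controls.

Signs need individual certainty grades and separate true and false detection rates when they could be stale, misidentified, or wrongly located. Here, clean tubes establish date and place, and every identification is verified, so we will pool signs into one detection per inspection.

We will fit the ordinary occupancy model, with plot use z ~ Bernoulli(ψ) and detection y ~ Bernoulli(z·p). Logit(ψ) will depend on shrub cover and logit(p) on date, allowing for missed animals. We will report mean ψ and the shrub effect with intervals.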